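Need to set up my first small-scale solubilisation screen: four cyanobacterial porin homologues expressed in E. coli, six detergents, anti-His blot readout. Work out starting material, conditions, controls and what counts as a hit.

Start with 200 mL of induced culture per homologue, plus an empty-vector control. This gives 24 extractions.

1. Lyse with lysozyme and sonication, clear at 10,000 g for 10 minutes, then pellet membranes at 100,000 g for an hour. Blot both pellets first, since these porins may form inclusion bodies.

2. Resuspend total membranes at 10 mg/mL total protein in 20 mM Tris pH 8, 150 mM NaCl with protease inhibitors. The usual sarkosyl wash to remove inner membrane can leave a recombinant porin hard to extract, so add it only after comparing washed and unwashed portions.

3. Mix 50 µL with 50 µL of double-strength detergent, giving 1% DDM, 1% LDAO, 1% SB3-14, 2% octyl glucoside, 3% octyl-POE or 3% Elugent. Include no-detergent and heated 1% SDS controls for each homologue.

4. Rotate for two hours at room temperature, save a total sample, then spin at 100,000 g for 45 minutes.

5. Blot equivalent volumes of total, boiled supernatant and unheated supernatant, with a known His-tagged protein on each blot.

Call it a hit when at least half the full-length protein is soluble, with almost none in the no-detergent supernatant. A heat-dependent shift supports folding, but its absence is inconclusive, and folded barrels can blot weakly. Confirm the best two conditions by nickel capture and gel filtration. Test any planned tag cleavage in both, since SB3-14 can inactivate TEV protease.

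If extraction is poor, retry at 37 °C with 5 mM EDTA, removing it before nickel. If the protein is mostly in inclusion bodies, induce more gently or refold.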